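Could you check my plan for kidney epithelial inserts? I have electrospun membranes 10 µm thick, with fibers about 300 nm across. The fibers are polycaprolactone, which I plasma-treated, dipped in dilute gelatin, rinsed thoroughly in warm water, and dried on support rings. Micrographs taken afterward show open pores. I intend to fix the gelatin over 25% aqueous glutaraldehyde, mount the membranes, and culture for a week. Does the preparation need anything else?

Your plan is sound, provided you quench and wash before seeding. Vapor treatment threatens porosity when the fibers themselves are made of gelatin, because they absorb water from the humid chamber and can fuse before they are stabilized. That is when spinning onto a thick, sacrificial polyvinylpyrrolidone mat is worth considering.

Your fibers are polycaprolactone, which neither dissolves nor swells appreciably in water. The gelatin is only an adsorbed coating, and the mesh has already stayed open through dipping and rinsing. A moisture-absorbing backing would have nothing to protect, so use the ordinary procedure.

1. Leave the dry membranes on their rings, which provide the support you need for handling. Set one aside as an untreated reference.
2. Working in a fume hood, place the rings on a rack above the 25% glutaraldehyde, with both faces exposed and clear of the liquid.
3. Close the chamber and leave it at room temperature. Ninety minutes is a reasonable starting point, which you can shorten if the coating remains stable.
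4. Open the chamber in the hood and let the membranes air out. Clamp them into the inserts without stretching them, then trim away the rings.
5. Quench remaining aldehyde in 2 M glycine for four hours, and wash twice in buffered saline.
6. Disinfect with 70% ethanol, rinse thoroughly with sterile saline, and equilibrate in medium. Do not autoclave them, because polycaprolactone melts near 60 °C.

For routine quality control, image a finished membrane beside the reference. Keep another in buffer at 37 °C for seven days and use a protein stain to confirm that the coating persists, with uncoated polycaprolactone as the blank. Seed a few inserts to check attachment and viability, and then prepare the rest under the same conditions.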